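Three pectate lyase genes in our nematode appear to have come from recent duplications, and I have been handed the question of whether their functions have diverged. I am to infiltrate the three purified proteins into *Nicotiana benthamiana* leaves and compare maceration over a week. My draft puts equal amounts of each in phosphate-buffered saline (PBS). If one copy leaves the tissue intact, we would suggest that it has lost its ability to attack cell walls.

I cannot read an intact patch in PBS as lost function. A nematode pectate lyase can barely mark these leaves in PBS and still macerate them within hours at pH 3.8. Optima can also differ widely within one species.

I will first measure each copy's activity on polygalacturonic acid from pH 3.8 to 10. Then I will dialyze each into phosphate-free buffer near its optimum and infiltrate at 0.4 mg/mL beside that buffer alone. Since this may not give a truer ranking, I will report each copy's damage together with its buffer.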